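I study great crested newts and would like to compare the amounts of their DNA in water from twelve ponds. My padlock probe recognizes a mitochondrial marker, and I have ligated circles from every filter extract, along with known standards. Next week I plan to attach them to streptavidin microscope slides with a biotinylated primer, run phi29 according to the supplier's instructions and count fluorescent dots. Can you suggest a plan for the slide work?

Depart from the supplier's instructions in one respect: make the amplification reaction 15% in PEG 4000. Otherwise the DNA grows across the coated glass as faint smears, some invisible and some resembling several dots, and a sparsely populated pond could appear empty. PEG brings you near one bright, compact dot for each circle captured, far more than compaction oligonucleotides would.

Allow two hours at 37 °C for capture in high-salt buffer, keeping the wells wet, and rinse twice. Add 50 µl containing 15% PEG 4000, 1× phi29 buffer, 0.25 mM dNTPs and 0.2 U/µl polymerase. Seal and humidify for another two hours at 37 °C. Rinse twice, hybridize your fluorescent probe, wash, and average at least three 20× fields. Multiply by the ratio of well area to field area.

Before using pond extracts, try a standard at 0, 10, 15 and 20% PEG, since the optimum has not been confirmed across slide brands. Choose whichever gives the most bright, round dots. Quantify against your standards, because ligation is incomplete and roughly half the circles escape capture.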